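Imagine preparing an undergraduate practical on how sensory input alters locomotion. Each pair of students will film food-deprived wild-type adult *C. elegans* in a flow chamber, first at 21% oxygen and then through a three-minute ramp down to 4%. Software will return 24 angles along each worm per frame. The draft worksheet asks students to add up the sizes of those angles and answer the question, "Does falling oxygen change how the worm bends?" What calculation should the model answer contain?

Each frame's signed angles, θ, arise from a regular travelling wave superimposed on other bends. The worksheet's total, Σ|θ|, discards which pattern contributed what. During this ramp, forward-crawling worms undulate less and show more turning posture, yet that total shifts only slightly.

Why so little? Cancellation between the patterns is the probable reason, though it is an inference. The choice of calculation does not depend on it, because separating them exposes the response regardless.

A travelling wave can be built from two shapes, much like a sine and a cosine. Principal component analysis of the class's pooled postures supplies these as the first two eigenworms, the unit vectors e₁ and e₂. With m holding each angle's mean over time, it follows that:

- The projections are a₁ = (θ − m)·e₁ and a₂ = (θ − m)·e₂.
- Undulation is u = m + a₁e₁ + a₂e₂.
- Turning is the remainder, r = θ − u.

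The amplitudes Σ|u| and Σ|r| generally do not add up to Σ|θ|, so each needs calculating. Have students plot all three through the ramp, using forward frames and averaging with worms as replicates.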